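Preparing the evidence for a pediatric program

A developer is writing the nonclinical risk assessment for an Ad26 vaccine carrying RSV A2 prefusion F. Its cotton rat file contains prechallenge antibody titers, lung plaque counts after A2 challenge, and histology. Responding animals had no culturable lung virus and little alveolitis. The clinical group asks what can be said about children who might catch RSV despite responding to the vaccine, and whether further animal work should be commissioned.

Protected lungs say little about what happens when vaccine antibodies and replicating virus coexist, so further work is needed. Repeating the challenge with tenfold more A2 will not fill the gap. Almost every seroconverter stays protected, even at low vaccine doses, while background alveolitis tends to rise. The essential change is to pair a mismatched strain with barely sufficient vaccination.

First, pilot the lot in two- to threefold dose steps, looking for seroconversion in about three quarters of animals. Start around 2×10⁵ to 6×10⁵ viral particles and favor the lower end, because cross-protection removes nearly all breakthrough from 10⁶ upward. This range comes from a single vaccine and B strain in adult animals, so it needs checking.

Second, in both pilot and main study, measure antibodies before challenge, give 10⁵ pfu of RSV B Wash 18537 at seven weeks, and collect lungs five days later. Either binding or neutralizing antibodies count as seropositivity.

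Third, divide the number of seropositive, infected animals required by their fraction in the pilot, and add a margin. Retain some protective-dose groups, since protein vaccines can enhance pathology without culturable virus.

Fourth, verify that formalin-inactivated vaccine produces significantly more alveolitis than mock vaccination or prior infection.

Fifth, compare all three controls with each of three subgroups: seronegative and infected, seropositive and infected, and seropositive and protected. Pooling could conceal a small excess in the seropositive, infected animals, even one well below the positive control.

If a matched arm is required, add lung NS1 RT-qPCR normalized to beta-actin. Set positivity at the geometric mean of mock-challenged animals plus ten standard deviations, check that the signal tracks nasal titers, and report it separately, because RNA does not establish infectious virus.

Finally, state in the assessment that even reassuring rodent findings cannot exclude risk in infants.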